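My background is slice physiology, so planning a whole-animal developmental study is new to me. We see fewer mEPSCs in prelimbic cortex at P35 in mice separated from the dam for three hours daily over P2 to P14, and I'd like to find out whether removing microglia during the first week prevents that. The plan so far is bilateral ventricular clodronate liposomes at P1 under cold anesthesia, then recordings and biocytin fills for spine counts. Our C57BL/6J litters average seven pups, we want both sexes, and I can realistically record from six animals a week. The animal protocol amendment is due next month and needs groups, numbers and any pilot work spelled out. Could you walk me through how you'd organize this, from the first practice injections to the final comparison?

Start with dye injections in two litters, aiming for 90% ventricular hits. Then pilot 0.5 and 1 µL per side in four litters, checking survival and prelimbic Iba1 at P4, P8 and P14. Ventricular liposomes may barely reach prelimbic cortex, so write local injection and systemic PLX5622 into the amendment as fallbacks.

For the comparison, cross separation or normal rearing with clodronate, PBS liposomes, saline or no injection. Empty liposomes can alter newborn rat microglia, so they or surgery might compound separation. That's uncertain in mice, and your existing deficit is reassuring, but check that it's similar across all three controls. Provisionally request sixteen litters per rearing condition, recording one pup per treatment with sexes balanced: 128 mice, refined using your mEPSC variance. With pilots and four spare litters, that's about 294 pups plus 42 dams.

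Stagger births at three litters per fortnight, recording blind at P33 to P37 over 22 weeks. Test the rearing by treatment interaction, nesting cells within mouse and litter.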